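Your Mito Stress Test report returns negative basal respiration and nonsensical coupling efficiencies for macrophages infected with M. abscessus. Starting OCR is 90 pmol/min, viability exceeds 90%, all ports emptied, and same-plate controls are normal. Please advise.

Negative basal respiration means OCR after rotenone/antimycin exceeded baseline, which also invalidates coupling efficiency. Confirm that in the raw traces. If final OCR is actually below baseline, correct the injection assignments and background wells in the analysis.

The likeliest cause is an inflated non-mitochondrial background. In macrophages heavily infected with mycobacteria, FCCP followed by rotenone/antimycin can raise it, probably through an oxidative burst.

To check this for M. abscessus, split every condition, including controls, into standard wells and wells with vehicle replacing FCCP, about six each on one plate. If the FCCP-free wells finish lower, average their rotenone/antimycin minima for each condition. Subtract that from the last baseline for basal respiration and from the oligomycin minimum for leak, which should lie between zero and basal. Maximal respiration remains uncertain, so calculate it with both backgrounds.

If final OCR stays high without FCCP:

1. Run bacteria alone through the same injections, since mycobacteria largely resist these inhibitors. If OCR is substantial, lower the MOI to about 1 to 2, wash gently, and reduce extracellular bacteria with amikacin (typically 250 µg/mL for an hour, then 50 µg/mL), treating controls identically. Intracellular bacteria may still contribute. Heat-killed bacteria offer a non-respiring comparison, although the host response differs.
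2. Pretreat some wells with the NOX2 inhibitor GSK2795039 (10 to 25 µM, 30 minutes). If the late rise disappears, include it in all groups or assay later after infection.
3. As a fallback, give some infected wells rotenone/antimycin first. The immediate drop estimates host basal respiration.

For existing data, report the traces and the oligomycin-sensitive drop, provided baseline was stable. Mark basal, maximal, leak and coupling values as not determinable for infected wells.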